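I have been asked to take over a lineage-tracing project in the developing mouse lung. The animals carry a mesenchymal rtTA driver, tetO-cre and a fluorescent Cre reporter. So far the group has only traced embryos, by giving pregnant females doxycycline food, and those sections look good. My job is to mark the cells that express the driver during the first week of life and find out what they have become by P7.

My first thought was to start the same food at delivery. But how would the drug reach the pups? They only nurse, and milk probably passes on too little. I could miss much of the lineage and conclude that it contributes less than it does. Injecting the mother leaves me with the same dependence on milk.

So I need to dose the pups themselves. At P0 I will give each one 100 mg/kg doxycycline intraperitoneally, which is 10 µL per gram of a 10 mg/mL solution in sterile saline. I will use a 30-gauge needle and watch for leakage. The mother gets 625 mg/kg chow from that day until P7, and none beforehand, since that could mark embryonic lineages.

In the first litter, I will count how many driver-expressing cells carry the reporter, with undosed animals of the same genotype showing me the background. If coverage is poor, I will review my technique before trying repeat doses. The evidence against food alone is thin and may not hold for our driver, so I will compare both routes in a pilot.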